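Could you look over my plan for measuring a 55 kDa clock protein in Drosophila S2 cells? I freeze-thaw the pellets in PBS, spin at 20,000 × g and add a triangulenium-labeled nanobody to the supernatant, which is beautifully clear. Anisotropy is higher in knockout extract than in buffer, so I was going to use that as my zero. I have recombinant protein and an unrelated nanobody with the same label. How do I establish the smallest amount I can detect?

Hold off on that zero. Your extract still contains dissolved DNA and RNA, which can slow a free nanobody through viscosity or by binding its cationic dye. With a lifetime near 20 ns, that resembles target binding, and subtraction cannot recover the range it costs.

Repeat the lysis with 5 mM MgCl2, 0.01% Triton X-100 and EDTA-free protease inhibitors in the PBS. Add Benzonase before spinning, starting with 90 minutes at 37 °C for 50 million cells per mL. Blot for your protein, and digest colder if it degrades or precipitates.

The evidence comes from human cell lysate and the mechanism is unproven, so read your unrelated nanobody in buffer, digested extract and extract incubated without enzyme. Add more nuclease until the reading stops falling. Investigate any remainder with probe-free extract, then look for nonspecific binding.

Now spike subsaturating standards into digested knockout extract, holding total extract constant, and subtract matched control nanobody readings. Your limit is 3.3 times the standard deviation of the digested blanks, divided by the slope.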